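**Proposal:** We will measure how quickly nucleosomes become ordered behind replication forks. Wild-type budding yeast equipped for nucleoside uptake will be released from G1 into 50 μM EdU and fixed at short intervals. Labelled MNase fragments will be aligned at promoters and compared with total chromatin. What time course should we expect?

**Review:** The label enters the very material whose assembly is being timed, and labels can alter living processes, sometimes only in particular genotypes. Certain fluorescent markers, for example, nearly abolish the premature skin ridges of a nematode timing mutant. For EdU to mislead in that way requires a susceptible strain, such as cac1Δ, where this dose can activate the checkpoint and severely disturb S phase, making isotope labelling and CsCl separation the better route.

This proposal uses only wild type, which tolerates the dose. EdU is also the preferable method for early events, since it recovers DNA about three minutes old with roughly 20-fold enrichment. Proceed as written. Expect substantial order even in the youngest DNA, with a half-time near two minutes and about 80% recovery by five.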